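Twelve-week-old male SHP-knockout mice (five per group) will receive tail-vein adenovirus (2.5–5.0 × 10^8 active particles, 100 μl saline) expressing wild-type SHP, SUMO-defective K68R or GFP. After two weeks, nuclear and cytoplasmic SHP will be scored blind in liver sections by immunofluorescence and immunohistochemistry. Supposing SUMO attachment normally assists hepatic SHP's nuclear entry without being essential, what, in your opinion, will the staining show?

In a knockout liver, all specific SHP staining comes from the delivered construct, and tail-vein adenovirus mainly transduces hepatocytes. If SUMO attachment assists nuclear entry without being required, losing it should shift the balance towards the cytoplasm while leaving some protein in the nucleus.

Overexpression is the main concern. A large excess of SHP could saturate SUMO conjugation or transport, making wild type behave like K68R. However, 2.5–5.0 × 10^8 active particles is a modest dose, amounting to roughly a few per hepatocyte before Kupffer cells clear a substantial share. SHP is also short-lived, and expression at two weeks is generally past its peak. Levels may exceed the natural amount, especially in occasional bright cells, but erasing the difference would require saturation in most positive cells, which is unlikely. Comparing cells of similar total brightness at matched doses would show any such effect.

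Feeding state could also affect the contrast, because bile acid and FGF15 signalling regulate SHP. Prolonged fasting might narrow the difference, but normally fed mice collected at the same time of day should retain that signalling, and there is no reason to expect a reversal.

The staining should therefore show a mosaic of positive hepatocytes, with wild-type SHP mainly nuclear and some cytoplasmic signal. K68R should show more cytoplasmic staining and a lower nuclear-to-cytoplasmic ratio, while remaining detectable in nuclei. GFP controls should show only background SHP staining. Both methods should agree on this partial shift, with immunofluorescence measuring it more clearly.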